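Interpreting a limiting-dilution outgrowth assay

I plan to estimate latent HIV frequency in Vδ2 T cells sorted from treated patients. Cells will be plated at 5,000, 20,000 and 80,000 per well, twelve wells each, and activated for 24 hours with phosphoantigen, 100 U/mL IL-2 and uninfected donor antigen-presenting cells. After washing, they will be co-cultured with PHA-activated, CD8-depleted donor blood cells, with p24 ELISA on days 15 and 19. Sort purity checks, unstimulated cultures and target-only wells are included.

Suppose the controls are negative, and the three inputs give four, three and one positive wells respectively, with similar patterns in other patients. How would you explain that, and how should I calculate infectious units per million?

Let's start with what p24 reports: virus that has reactivated and then spread through the targets. With no inducible virus, we would see blank wells. With independent infectious units, positives would rise with input. Four of twelve at 5,000 cells predicts about ten at 20,000 and all twelve at 80,000, so chance cannot explain our repeated shortfall.

Could contaminating CD4 cells supply the signal? Good sort purity limits that, and they too would give more positives at higher input. Could crowding hide it? That is unlikely to be enough, since 80,000 cells is a modest load. But we have activated antiviral effectors. Vδ2 cells kill infected cells and release CCR5-blocking chemokines, and washing leaves them in the well. Each larger input therefore adds suppression along with virus, which our negative controls cannot reveal.

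The likeliest explanation is dose-dependent suppression by the Vδ2 cells, so we should not report a pooled Poisson estimate. Using −ln(fraction negative) divided by cells per well gives roughly 81, 14 and 1.1 infectious units per million. We can report 81 as a provisional, probably low estimate, with a rough 95% interval of 20 to 210. We should then test lower inputs, fit only where positives scale properly, and confirm suppression by adding graded numbers of activated Vδ2 cells to a fixed infected culture.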